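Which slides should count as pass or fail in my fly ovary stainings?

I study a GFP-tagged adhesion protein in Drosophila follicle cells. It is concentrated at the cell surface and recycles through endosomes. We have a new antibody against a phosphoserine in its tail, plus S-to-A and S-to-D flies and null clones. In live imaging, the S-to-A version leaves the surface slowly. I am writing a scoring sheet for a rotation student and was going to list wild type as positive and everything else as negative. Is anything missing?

That sheet could make your student discard good slides. GFP shows total protein, but the antibody shows only the modified fraction. If phosphorylation accompanies departure from the surface, the brightest GFP may have no staining at all. Meanwhile, some phosphopeptide antibodies bind aspartate well. No phosphatase can remove that epitope, so S-to-D may stain exactly where wild type does not.

I would build the sheet this way.

1. Run wild-type, phosphatase-treated, S-to-A and S-to-D protein on one blot. If S-to-D is recognized while the dephosphorylated and S-to-A lanes are weak or empty, try it as a positive slide. It demonstrates detection only. Many antibodies ignore mimics, in which case skip this control.
2. Predict where the phosphorylated form lives. Your slowly internalizing S-to-A points to the cell interior.
3. Stain wild type with and without a treatment that holds the protein inside. This is the most informative comparison. Brefeldin A helps only if the route is sensitive to it, so check that GFP really accumulates, and otherwise try a genetic recycling block. Measure intensity and GFP colocalization separately at the surface and inside.
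4. Apply the same treatment to S-to-A and to null tissue that also lacks any relatives sharing the epitope. Check that S-to-A really is blank, since endogenous protein can contribute signal.
5. Compare the surfaces of S-to-D and wild-type cells. If the mimic stains there, failed penetration is an unlikely explanation for dark wild type.
6. Derive thresholds from these controls over independent runs.

If the antibody validates, pass a run when S-to-D staining follows GFP, trapped wild type gains internal signal on GFP, and treated negatives show no comparable gain. Fail it when established positives are blank or negatives look positive. A dark untreated surface is acceptable.

This approach comes from one antibody against an overexpressed plant kinase, so your pilot must confirm it in flies. Trapping might itself induce phosphorylation, and epitopes can be masked, so internal staining does not prove that phosphorylation drives uptake.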